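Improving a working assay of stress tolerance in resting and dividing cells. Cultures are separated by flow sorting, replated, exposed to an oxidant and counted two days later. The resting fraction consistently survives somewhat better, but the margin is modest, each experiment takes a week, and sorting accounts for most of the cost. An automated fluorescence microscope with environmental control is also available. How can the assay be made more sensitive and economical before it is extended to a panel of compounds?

I'd replace routine sorting with live imaging of mixed cultures, following each cell's state and fate before and after treatment. Both states then share a well, and you avoid replating, which can wake resting cells, stall dividing ones and shrink your margin.

Make a stable line with a nuclear marker and either a CDK2 sensor or mVenus-p27K- with a FUCCI reporter. Seed 96-well imaging plates at about 2,000 to 4,000 cells per well, and image every 12 to 15 minutes for 24 hours before dosing. With the CDK2 sensor, call cells resting if activity stays low for at least four hours after division.

Keep recording the reporter afterwards, including in daughters. Oxidants can push dividing cells into rest, where they may gain similar protection and narrow your margin. Alongside the two starting groups, compare already resting, newly resting and persistently dividing lineages. Early deaths have no time to switch, so also classify living cells after most switching and compare only later survival. Measure the switching fraction for each compound and dose, since it varies widely. If it is small, two groups suffice.

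Add a far-red death dye and score time to death over 48 hours, since endpoint counts mix killing with proliferation. Count each starting cell once, with a fixed rule for daughters. Aim for 200 cells per state per condition, across three independent experiments.

For sensitivity, run eight doses in twofold steps and compare LD50s, as a single dose can miss the widest gap. Try a one-hour pulse too, so cells are hit in the state you assigned. If you use peroxide, dilute it fresh, omit pyruvate during exposure, and fix cell density and volume, because cells consume it quickly. Keep illumination low and include imaged vehicle wells to catch phototoxicity. Following a few wells for a week will show whether survivors can regrow.

If reporters are impractical, pulse with EdU, treat, and compare labelled and unlabelled survivors with a plate fixed at time zero. This needs a label lasting about one cycle, plus controls for EdU toxicity and division. Like sorting, it captures only the starting state. Serum starvation or contact inhibition is cheaper still, but changes metabolism too.

Before starting the panel, run imaging alongside one sorted experiment. Then screen at four or five doses with your oxidant on every plate, and reserve sorting for confirming hits that depend on the starting state.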